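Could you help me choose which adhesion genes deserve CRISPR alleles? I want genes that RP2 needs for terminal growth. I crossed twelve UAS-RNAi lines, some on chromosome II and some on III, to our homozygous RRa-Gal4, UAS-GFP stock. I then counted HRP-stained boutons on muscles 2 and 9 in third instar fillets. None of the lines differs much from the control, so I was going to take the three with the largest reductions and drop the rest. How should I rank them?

Hold off on ranking, because these crosses may barely have targeted RP2. Every larva inherited a single driver-GFP chromosome, which at third instar generally labels only aCC, on muscle 1. RP2 and its terminals on muscles 2, 9 and 10 appear with two copies. HRP stains terminals whether or not they express Gal4, so your counts would give no warning.

1. Check your own stock first, since the evidence is qualitative and labs disagree. Stain one-copy and two-copy larvae for GFP and HRP at your screening age and temperature. If muscles 2, 9 and 10 are labeled only with two copies, rebuild the crosses.
2. Call the driver-GFP chromosome D and the RNAi insertion U. For chromosome II lines, use double balancers to make U/U; D/D. Cross these to D/D and dissect the U/+; D/D offspring.
3. For chromosome III lines, recombine U onto D in females, confirm all three transgenes, and cross the recombinant to D/D.
4. Wherever a parent stays balanced, use Tubby or a fluorescent balancer to sort larvae. Don't simply backcross your existing offspring to D/D without markers. With U unlinked, only a quarter will have the genotype you need.
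5. Give controls two copies of D as well. Muscles 9 and 10 cannot serve as untargeted references in these animals.
6. Pilot each final genotype. Find RP2 posterior to aCC in the nerve cord, record the fraction of hemisegments labeled on each muscle, and verify knockdown separately in the two cells.
7. Recount, including only boutons you can trace to RP2, because other neurons share these muscles. Then rank genes by effect size and its uncertainty.

Absent GFP does not rule out weak or earlier Gal4 activity, so your first round may have produced some knockdown. It still cannot justify discarding any gene.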